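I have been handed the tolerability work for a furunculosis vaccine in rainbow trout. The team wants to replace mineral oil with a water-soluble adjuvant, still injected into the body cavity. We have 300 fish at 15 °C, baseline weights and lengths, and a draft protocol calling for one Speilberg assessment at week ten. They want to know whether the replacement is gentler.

What would a low grade tell me? Only that there were few adhesions. The scale ignores pigment until grades 5–6, and trout can have pigmented fat with nothing stuck together. Removing the oil does not remove that possibility.

My form therefore needs two extra columns, pigment and adhesions, each running from 0 to 3 for none, single, moderate and extensive. I'll search the fat under the needle site particularly.

A fish full of fluid could still pass on every column. I'll note swelling before cutting, then fluid and leftover vaccine separately. Fibrin needs a microscope, so I'll fix injection site with fat, anterior kidney, spleen, liver and heart, however normal they look, for hematoxylin and eosin and for martius scarlet blue, which turns fibrin red.

Week ten alone could miss a passing reaction, so I'll add week three. Besides both adjuvanted groups, I need antigen-only, buffer and uninjected fish, since injection itself can cause pigment and unvaccinated trout can have fibrin. Evidence on timing is thin, so I'll let our two samplings show what fades.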